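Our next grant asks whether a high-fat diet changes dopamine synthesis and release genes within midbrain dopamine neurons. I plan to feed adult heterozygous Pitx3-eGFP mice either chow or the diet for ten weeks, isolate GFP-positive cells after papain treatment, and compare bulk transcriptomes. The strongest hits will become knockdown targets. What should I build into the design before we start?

Build in a purity check for both diets before you pool anything. With this preparation, cells low in dopamine transporter (Dat, or Slc6a3) can outnumber all other sequenced cells despite being an estimated tenth in tissue. Roughly half of those recovered lack Th and the related machinery. The effect on bulk profiles is unsettled, but a different mixture in each group could look like regulation of exactly your genes.

For each diet, stain a portion of the sort and age-matched sections for Th and Slc6a3 mRNA under identical conditions. Include every cell with GFP protein in the tally, even if neither probe labels it. Base any claim about changed cell proportions on the sections.

If Th-negative cells are uncommon in both sorts, proceed and report the purities. If they are common, first try adding a Dat-Cre-driven red reporter and collecting double-positive cells. You would need to confirm that this unproven sort is clean, and your conclusions would cover only Dat-high neurons. If you need the Dat-low dopamine subtypes as well, sequence single cells, sum the Th-expressing clusters within each mouse, and choose targets from that comparison.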